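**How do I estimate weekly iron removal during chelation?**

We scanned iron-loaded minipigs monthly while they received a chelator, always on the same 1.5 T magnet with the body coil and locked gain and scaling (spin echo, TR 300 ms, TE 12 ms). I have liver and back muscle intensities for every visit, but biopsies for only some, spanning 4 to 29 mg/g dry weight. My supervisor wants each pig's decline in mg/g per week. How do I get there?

**Best answer**

Your intensities arise because iron speeds transverse relaxation, darkening the liver, while the scanner multiplies everything by an arbitrary factor. Dividing by muscle is meant to cancel that factor. Yours is already fixed, so division can mostly add muscle's fluctuations, which then blur your removal rates. That risk is greatest at short TR and below roughly 34 mg/g. Expect a benefit only around TR 1200 ms, and a small one.

1. Using the biopsied visits, fit ln(iron) = a + b × S, where S is plain mean liver intensity. Include a random effect for pig, and let residual variance change with signal.
2. Convert every scan to iron with exp(a + b × S).
3. Regress each pig's estimates on weeks of treatment. If the decline is roughly straight, its slope gives your rate.

Support for omitting muscle is limited, so calibrate the ratio too, holding out one pig at a time, and adopt it only if errors shrink. Check phantom records as well, because upward signal drift would masquerade as iron removal.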